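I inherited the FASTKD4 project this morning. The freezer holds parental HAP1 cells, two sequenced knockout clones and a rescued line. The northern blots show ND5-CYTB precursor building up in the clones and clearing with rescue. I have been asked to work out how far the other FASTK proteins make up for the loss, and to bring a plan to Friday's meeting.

These are HAP1 cells, which can lack FASTKD2 without any editing. If ours do, my single knockouts are already missing two members, and I could underestimate compensation. Deleting FASTKD2 next would remove nothing. The matching clones and rescue cannot settle this, since they share one parent. Other labs' stocks sometimes do express it, so I need to look at ours.

I will first run RT-PCR and immunoblots for all six members in the parent, with 143B to show that the FASTKD2 assays work. I will load whole lysate and enriched mitochondria, with a mitochondrial loading control.

If FASTKD2 is missing, I will report that, restore it in parent and knockout, and compare with empty vector. A smaller knockout defect would support compensation. I cannot assume that outcome, because the size of any bias is unknown.

Then I will blot the family, MRPP1 and ELAC2 in the clones. A drop could explain part of the defect, and a rise could mask some. Rescue should reverse either change.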